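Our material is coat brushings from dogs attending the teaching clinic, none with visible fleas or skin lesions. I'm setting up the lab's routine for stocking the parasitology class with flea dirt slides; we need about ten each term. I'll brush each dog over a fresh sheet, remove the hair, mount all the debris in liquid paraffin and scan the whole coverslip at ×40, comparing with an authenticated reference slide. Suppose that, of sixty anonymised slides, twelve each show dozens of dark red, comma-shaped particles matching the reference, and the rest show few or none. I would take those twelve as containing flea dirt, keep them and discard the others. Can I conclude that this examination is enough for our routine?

I need about ten slides that really contain flea dirt, so a wrongly kept slide matters much more than a missed one. I am not diagnosing dogs or estimating prevalence.

I start on the coat. None of these dogs has visible fleas or lesions, but fleas are easily missed or groomed off, their faeces stay behind, and a dog that is not allergic may have normal skin. Finding dirt on a fifth of them is therefore plausible.

Next the material falls onto the sheet. A fresh sheet prevents carry-over there. A shared brush could transfer some particles, but these would still be flea dirt, and on anonymised teaching slides the donor does not matter. Some dirt will also leave with the hair I remove. That could turn a good slide into a poor one, but it cannot create dozens of matching particles.

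Then I mount the debris. Flea dirt is largely dried blood, so in water it would dissolve into a reddish smear and lose its shape. It does not dissolve in liquid paraffin, so I expect the pellets to keep their form and colour. The oil also gives other debris no way to turn into red commas.

At the microscope, particles a few tenths of a millimetre long are easily seen at ×40, and scanning the whole coverslip catches any that have drifted to the edge. Could I be looking at something else? Soil and plant fragments can be dark, but they would not repeatedly match both the colour and the curved form of the reference. Scabs are the closest alternative, being blood too, but they break into irregular flakes, and these dogs have no visible lesions to supply them. One odd fragment might fool me, whereas dozens per slide matching authenticated material are very unlikely to.

Would a damp-paper test add anything? It would show that the particles contain blood, which would not separate them from scabs, and it would destroy the ones tested. The shape is already the more specific evidence, and it is what the students need to learn.

Twelve slides cover the term with two spare. The examination is enough for this routine, so I will keep those twelve and discard the rest.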